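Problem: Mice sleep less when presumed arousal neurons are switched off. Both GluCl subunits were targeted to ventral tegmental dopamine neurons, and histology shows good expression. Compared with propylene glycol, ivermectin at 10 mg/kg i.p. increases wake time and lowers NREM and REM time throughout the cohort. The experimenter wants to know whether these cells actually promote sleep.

Likely cause: This dose can produce the whole pattern by itself, even masking a wake-promoting role. A vehicle comparison cannot separate drug from silencing.

Remedy: Report that the pattern matches ivermectin's own action, and conclude nothing about the neurons. Repeat at 5 mg/kg alongside β-only controls, which lack functional channels. Dropping to 2.5 mg/kg risks losing the silencing phenotype. These thresholds are provisional, so confirm undisturbed control sleep and reduced activity in two-subunit cells. Then subtract the controls' ivermectin-minus-vehicle difference from the experimental group's, and test the group × treatment interaction.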